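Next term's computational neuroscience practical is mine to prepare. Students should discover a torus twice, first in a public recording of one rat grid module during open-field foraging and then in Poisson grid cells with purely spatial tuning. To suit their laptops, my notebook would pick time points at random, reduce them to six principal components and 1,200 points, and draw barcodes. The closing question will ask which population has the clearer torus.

My notebook would stack the answer. Compared with the most active vectors, random points badly weaken the recorded torus and sharpen the Poisson one. High recorded activity may mark regular oscillation peaks, or it may reflect any shared rise in gain.

I will score H1 and H2 for both datasets, using the 15,000 most active vectors and several equal-sized random draws. Should the answer change beyond the scatter between draws, I'll try building the exercise around that comparison. Either way, students get a third population with shared oscillations, which responds to selection like the recording.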